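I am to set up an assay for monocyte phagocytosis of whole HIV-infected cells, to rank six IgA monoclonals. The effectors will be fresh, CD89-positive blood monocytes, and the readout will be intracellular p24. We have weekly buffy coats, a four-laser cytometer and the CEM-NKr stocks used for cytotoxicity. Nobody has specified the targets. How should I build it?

The usual worry with IgA is a missing receptor, but these monocytes express CD89.

What matters more is that the target has to end up inside the effector. Success in a contact assay says nothing about whether something can be swallowed, and an oversized meal could defeat every antibody equally. CEM cells are bigger than monocytes, so the convenient choice could leave me ranking six sets of noise.

Infected CEM-NKr cells can indeed yield no detectable phagocytosis, probably owing to size, whereas the smaller primary CD4+ T cells work. I will therefore negatively select CD4+ cells from the buffy coats, give them 48 hours with phytohemagglutinin, and use them three to four days after infection, accepting 10–40% p24-positive. Each well gets 30,000 targets, antibody for 30 minutes, and then 90,000 monocytes for three hours, with isotype wells for subtraction. Since experience with the line varies among labs, I will compare it directly with primary targets in the pilot before considering it for routine use.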